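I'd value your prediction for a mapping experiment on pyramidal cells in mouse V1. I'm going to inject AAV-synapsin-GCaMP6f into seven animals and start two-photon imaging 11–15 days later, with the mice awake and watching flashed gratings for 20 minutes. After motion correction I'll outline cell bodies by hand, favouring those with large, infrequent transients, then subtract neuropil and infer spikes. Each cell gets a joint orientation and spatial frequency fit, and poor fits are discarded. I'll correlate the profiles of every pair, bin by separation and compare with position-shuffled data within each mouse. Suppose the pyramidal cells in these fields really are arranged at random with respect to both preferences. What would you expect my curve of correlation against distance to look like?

The readout responds to calcium-dependent fluorescence within each outline, including anything labelled nearby. False clustering therefore requires some contribution that makes close pairs more alike than distant ones.

Synapsin also drives expression in interneurons, which pool local input and could resemble their neighbours. However, they are a minority, and favouring large, infrequent transients and good tuning fits selects against them. Pooling randomly arranged preferences also yields broad tuning with little resemblance to any single neighbour. The few that remain should barely move the curve.

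Shared fluorescence is the other candidate, because shuffling positions would not reproduce it. Neuropil averages many processes, so under random arrangement it should carry mostly the population's overall bias, with little local tuning. Subtraction reduces it further, while large somatic transients should dominate the inferred spikes and fitted profiles. A rise extending over tens of micrometres would need substantial, locally tuned residual signal, which is unlikely here. Direct spillover between touching cells is more plausible, but affects mainly pairs within roughly 15–20 µm and can be checked by excluding adjacent outlines.

The expected curve is essentially flat and lies within each mouse's shuffled band. Its level will probably be somewhat above zero, because cells share biases towards certain spatial frequencies and orientations, which the shuffle preserves. The nearest bin will be noisiest, having few pairs, and may show a small uptick from spillover. A consistent, gradual decline extending well beyond touching cells would not be expected from a random arrangement.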